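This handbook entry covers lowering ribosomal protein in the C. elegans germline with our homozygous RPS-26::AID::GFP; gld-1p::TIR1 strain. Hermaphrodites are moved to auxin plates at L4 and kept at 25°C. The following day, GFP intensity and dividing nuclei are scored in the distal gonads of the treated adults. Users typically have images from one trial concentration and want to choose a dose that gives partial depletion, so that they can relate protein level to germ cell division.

Gonad fluorescence reflects the balance of synthesis and degradation in the imaged cells, and auxin promotes degradation wherever TIR1 is present. Driver choice becomes a problem when the goal is depleted hatchlings. There, *gld-1p* can fail even at 1 mM, and *sun-1p* is the better starting point. Here we score the adult's distal gonad, where *gld-1p* acts, so keep the strain and titrate normally.

1. Prepare a range of IAA concentrations and a solvent-only control, because the dose for partial depletion must be found for each target.
2. Transfer matched L4 animals of this strain to every plate, so that age and any effect of the tag are shared.
3. Image after the same exposure time with fixed settings, so that intensities are comparable.
4. Subtract background from mean distal GFP and divide by the control value. This confirms depletion directly in the cells of interest.
5. Choose the lowest dose giving the desired reduction, to limit side effects, and count dividing nuclei in that same region, where the protein level is known.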